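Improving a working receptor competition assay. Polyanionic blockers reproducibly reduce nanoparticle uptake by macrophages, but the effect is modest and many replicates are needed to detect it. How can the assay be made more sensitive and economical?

The biggest gain usually comes from lowering the particle dose and shortening the incubation. High doses outcompete the blocker, and long incubations let other uptake routes dilute its effect. Run one pilot with four particle concentrations in threefold steps down from your current dose, at 30, 60 and 120 minutes. Choose the condition with the largest difference relative to its scatter, keeping unblocked signal at least five times background.

Add blocker 30 minutes before the particles and keep it present. Titrate fucoidan, dextran sulfate or polyinosinic acid over roughly 10 to 300 µg/mL, higher if needed, and use the lowest nontoxic concentration on the plateau. Chondroitin sulfate and polycytidylic acid are the usual matched negative controls. Compare your normal medium with low serum too, remembering that this changes the corona and potentially the receptors involved.

Next, remove signal that cannot be blocked. Clear free dye from the stock, subtract autofluorescence and exclude dead cells. Measure median fluorescence, since percent positive saturates. Trypan blue can quench accessible surface fluorescence from fluorescein-like dyes, while a 4 °C control estimates surface binding for other labels.

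To reduce replication, keep cell density and passage range consistent, dose from one master mix and pair blocker with vehicle on every plate. Analyse log ratios with each day or donor as the replicate. Duplicate wells on several days are worth more than many wells on one. A 96-well plate with about 30,000 cells and 50 µL of dosing medium per well saves material, and a few thousand live events give a stable median.

Include labelled acetylated LDL as a positive control. If it also blocks poorly, check receptor expression and consider bone marrow-derived macrophages. If it blocks strongly while your particles plateau at modest inhibition, scavenger receptors probably account for only part of their uptake. A cold binding assay or cells overexpressing the candidate receptor should then give a larger window, while a knockout better measures that receptor's contribution.

Saturating fucoidan, around 2.5 mg/mL, can also raise uptake of bare PEGylated polymersomes in serum-free RAW 264.7 cells. This may not hold in your system, but if you use such doses with protein-coated particles, run bare and coated ones with and without fucoidan in serum-free medium. A rise in bare uptake means enhancement may be masking some of the blockade.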